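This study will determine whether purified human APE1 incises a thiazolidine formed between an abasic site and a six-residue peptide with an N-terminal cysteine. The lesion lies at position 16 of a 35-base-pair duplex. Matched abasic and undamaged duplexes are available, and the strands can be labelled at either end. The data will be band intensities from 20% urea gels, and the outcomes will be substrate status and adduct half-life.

Most investigators would first raise the enzyme concentration in standard buffer. That risks a false negative, chiefly because 10 mM magnesium suppresses incision of such adducts even with abundant APE1.

Our primary comparison will therefore be 10 mM MgCl2 at pH 7.5 against 0.1 mM MgCl2 at pH 6.8, after accounting for EDTA carryover. Freshly annealed duplexes will receive 0.1–600 nM APE1 at 30°C, with sampling at 0, 5, 10, 20, 30 and 40 minutes. We anticipate low-magnesium saturation near 20 nM but will verify it, since prior evidence covers one peptide and sequence. At the plateau, we will extend incubation.

We will regress ln(adduct fraction remaining) on time, treating distinct phases separately, and calculate half-life as 0.693/k, where −k is the slope.

Substrate status will require loss exceeding the enzyme-free and 10 mM EDTA controls, plus a 3′-labelled fragment slowed by its attached peptide. Resistance will require failure in both buffers despite excess enzyme and prolonged incubation, with the abasic control cleaved. Conclusions will specify the buffer and will not extend to intact protein crosslinks or cells.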